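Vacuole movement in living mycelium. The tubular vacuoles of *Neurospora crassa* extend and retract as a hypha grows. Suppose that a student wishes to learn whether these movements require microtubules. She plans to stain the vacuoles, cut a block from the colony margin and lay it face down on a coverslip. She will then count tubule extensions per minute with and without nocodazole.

Most people would apply a few tens of micromolar and assume the microtubules were gone. Yet *Podospora anserina*, mounted this way, retains bundles at 175 µM and rapidly loses almost all of them at 350 µM, as judged by eye. Laboratories differ in their results, and whether *Neurospora* needs as much is not established. The student should therefore test about 30 to 350 µM on her own blocks, with fluorescent tubulin and equal DMSO in the controls. She should choose the lowest effective dose and count extensions only in treated hyphae whose bundles have disappeared.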